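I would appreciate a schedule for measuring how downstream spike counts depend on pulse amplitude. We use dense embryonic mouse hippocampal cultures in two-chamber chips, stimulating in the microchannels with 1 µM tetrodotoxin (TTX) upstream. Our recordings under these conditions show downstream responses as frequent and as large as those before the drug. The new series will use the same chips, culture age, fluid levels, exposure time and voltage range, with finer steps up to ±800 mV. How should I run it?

A rushed amplitude curve could mistake settling after the medium change for an effect of voltage, so allow recovery time and shuffle the amplitudes. Your drug can stay as it is.

Upstream TTX is a problem where it removes most responses to channel stimulation while leaving the spontaneous rate normal, and glutamate antagonists are the better choice there. You already record full evoked responses under TTX in the conditions you will use, so that loss is absent from your setup.

1. Record baseline activity, then repeat after a sham medium exchange.
2. Add 1 µM TTX upstream at your usual fluid levels, and confirm that the chamber falls silent.
3. Leave out the first 20 minutes after each handling step.
4. Give biphasic pulses of 260 µs per phase, 3 seconds apart, in shuffled amplitude order and within your usual exposure time.
5. Count downstream spikes 10–300 ms after each pulse and plot the mean against amplitude, treating it as a network response that includes recurrent firing.

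Go ahead with the series using TTX.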